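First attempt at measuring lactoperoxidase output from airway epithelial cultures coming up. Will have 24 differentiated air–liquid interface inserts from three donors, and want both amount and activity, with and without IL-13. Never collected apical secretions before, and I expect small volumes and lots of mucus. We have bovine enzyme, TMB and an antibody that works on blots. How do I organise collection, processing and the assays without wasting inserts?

Use repeated small apical washes, which leave the inserts intact, and split each sample between blot and activity. Assign four control and four IL-13 inserts per donor, treating donors as your three replicates.

1. Wash off accumulated mucus, then collect a baseline 48 hours later. Use this to practise and check detectability before treating.
2. Add IL-13 basolaterally at 10 ng/mL with each feed, collecting at days 2 and 7 after matching 48-hour accumulations.
3. Incubate with warm PBS containing calcium and magnesium for 15 minutes, using 100 µL per 6.5 mm insert or 250 µL per 12 mm. Recover with wide-bore tips and record volumes.
4. Spin at 10,000 × g for 10 minutes at 4°C. Blot the mucus pellet too, since it may trap enzyme. Keep DTT and azide out of activity aliquots.
5. Assay 10 to 20 µL fresh with TMB and peroxide near pH 5, reading initial rates at 650 nm against bovine enzyme. Include no-peroxide blanks, a dapsone inhibition control and a bovine spike to reveal interference.
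6. Blot equal fractions of each wash beside a dilution series of pooled sample, as your antibody may recognise bovine enzyme differently.

Report output per insert per day, because IL-13 changes total secreted protein. If signal is weak, pool within donor and treatment and concentrate on a 30 kDa filter.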